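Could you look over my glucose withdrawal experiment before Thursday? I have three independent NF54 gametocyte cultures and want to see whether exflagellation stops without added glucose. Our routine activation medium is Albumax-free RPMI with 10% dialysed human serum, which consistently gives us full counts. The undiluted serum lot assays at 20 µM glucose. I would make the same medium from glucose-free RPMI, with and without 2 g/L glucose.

Most people would keep their routine serum concentration and change only the glucose, and that is right here. Cutting serum to about 0.1% becomes necessary with ordinary serum, whose roughly 5 mM glucose still saturates exflagellation after tenfold dilution. Your dialysed lot contributes 0.10 × 20 µM, or 2 µM, against a half-maximal requirement of around 100 µM. It also already supports dependable counts.

Split each culture between your two media and give both portions three quick, equally timed washes at 37°C. Remove the supernatant thoroughly. If each wash leaves 5% behind, carryover from 11.1 mM culture medium is 11,100 × 0.05³, or about 1.4 µM, so total background stays below 4 µM.

Activate at room temperature in the matching medium with 100 µM xanthurenic acid, and count centres after 20 minutes, ignoring cells that only round up. Compare the arms within each culture. Also return glucose to a deprived aliquot at activation to check for washing damage. If exflagellation disappears on withdrawal and comes back with glucose, read that as glucose dependence.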